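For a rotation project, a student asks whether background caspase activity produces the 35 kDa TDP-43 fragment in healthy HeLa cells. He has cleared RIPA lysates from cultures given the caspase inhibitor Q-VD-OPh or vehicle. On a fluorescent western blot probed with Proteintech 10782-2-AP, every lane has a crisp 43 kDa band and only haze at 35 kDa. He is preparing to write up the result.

**Can he conclude that there is no cleavage?**
No. This antibody can miss the basal fragment despite an overlapping immunogen, concealing even a fall of over half.

**What should he change first?**
He should repeat the blot with Abcam ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary, adding an overexposed view for the fragment.

**How will he know that it works?**
Findings differ among laboratories, so he should compare both antibodies on vehicle lysate and require a fragment band that would remain quantifiable below half its intensity.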